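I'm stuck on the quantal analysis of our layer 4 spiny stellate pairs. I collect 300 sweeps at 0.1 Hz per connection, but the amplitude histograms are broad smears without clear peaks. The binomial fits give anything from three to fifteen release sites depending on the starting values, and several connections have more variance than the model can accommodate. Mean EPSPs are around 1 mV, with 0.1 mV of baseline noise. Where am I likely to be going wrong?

My first suspect is drift. Your 300 sweeps take 50 minutes, during which presynaptic dialysis can push release up or down, smearing peaks and adding variance that a stationary binomial cannot explain. Even stable data, however, rarely determine the number of sites without visible peaks.

I would work through these in order:

1. Check stationarity. Plot amplitude against time since presynaptic break-in, alongside access, input resistance and membrane potential. If the total variance clearly exceeds half the mean squared difference between successive sweeps, slow changes are contributing. Refit only stable stretches, ideally of 100 sweeps or more. Avoid detrending, because variance changes with release probability too.

2. Check resolution. Quanta here are plausibly 0.1 to 0.2 mV, only one or two noise standard deviations, whereas clear peaks need about three or more. Average over 1 to 2 ms at the peak, measure noise identically on the baseline, and include it in the model. Then fix N at each value from 2 to 20 and refit. A flat likelihood profile means that you can only report a range.

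3. Check the model. If stable stretches still have excess variance, allow quantal variability, trying coefficients of variation of 0.2 to 0.4. Unequal release probabilities alone will not help, because they reduce variance at a given mean probability.

For the next experiments, I would switch to variance-mean analysis in voltage clamp. Use four calcium concentrations between about 0.5 and 4 mM, collect at least 50 stable sweeps in each, and return to the first to test for drift. Include a high release probability so that the parabola turns over. Fire the presynaptic cell through a perforated or loose patch, and use 0.2 Hz if it causes no depression.

Your existing stable stretches still give useful means, noise-corrected CVs and failure rates. If you filled the cells, putative contact counts offer a rough cross-check, although one contact can contain several release sites.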